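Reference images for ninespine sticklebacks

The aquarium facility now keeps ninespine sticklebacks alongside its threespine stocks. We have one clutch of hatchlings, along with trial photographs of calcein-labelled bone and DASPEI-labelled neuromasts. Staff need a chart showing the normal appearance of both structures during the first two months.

Double staining the same fish weekly is tempting, but repeated DASPEI reportedly labels threespine neuromasts unreliably, so our chart could omit real organs.

1. Follow bone in one group with weekly calcein alone, because that stain can be repeated.
2. For neuromasts, give fresh fish calcein, then 0.025% DASPEI for 15 minutes the following day. Rinse, image and retire them, so that previous exposure never affects counts.
3. Before allowing reuse, compare restained and first-time siblings at matching stages throughout the schedule, because labs' results are mixed and ninespines may differ.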